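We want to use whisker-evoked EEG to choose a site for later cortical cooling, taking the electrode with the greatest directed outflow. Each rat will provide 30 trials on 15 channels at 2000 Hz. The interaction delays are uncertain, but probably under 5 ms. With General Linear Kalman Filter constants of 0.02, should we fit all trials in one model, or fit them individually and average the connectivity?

Most people would fear that individual trials are too noisy to use, but you have 30 to average, and gains appear to level off at around 20.

I would look instead at how fast each option lets a large set of estimates change. The more readily a flexible model updates, the more random variation it records as structure. Averaging separate estimates damps those accidents, because they differ from one repeat to the next.

With this filter, the joint model happens to be the faster and more erratic one, and your sampling rate gives it many lags in which to invent connections. An unimportant electrode could top the ranking, and you would cool the wrong cortex.

Take your second option. At 2000 Hz and 0.02, joint fitting can miss the driver however well it matches the signals, whereas individual fits identify it with a slightly late peak. Use ten lags to cover 5 ms, average squared partial directed coherence across trials and your band, and see whether the ranking survives neighbouring orders and constants. Joint fitting would call for downsampling to about 500 Hz, which could discard brief interactions that you haven't ruled out.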